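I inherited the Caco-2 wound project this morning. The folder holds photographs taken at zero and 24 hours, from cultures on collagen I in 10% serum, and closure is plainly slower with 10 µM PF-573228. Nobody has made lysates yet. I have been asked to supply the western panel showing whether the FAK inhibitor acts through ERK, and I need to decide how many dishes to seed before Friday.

These bands will arise from a whole network adjusting to the drug, so ERK could fall, hold steady or overshoot. In Caco-2, phospho-ERK can climb within an hour and remain high next day while FAK phosphorylation and closure decline. Other labs' systems show falls or no change, so I must check ours. I'll seed for one-hour and 24-hour harvests with matched DMSO, normalize both kinases' phospho/total ratios to vehicle, and test two-sided. I'll judge inhibition by FAK-pY397. Any ERK rise needs a dose series and knockdown before I suggest feedback.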